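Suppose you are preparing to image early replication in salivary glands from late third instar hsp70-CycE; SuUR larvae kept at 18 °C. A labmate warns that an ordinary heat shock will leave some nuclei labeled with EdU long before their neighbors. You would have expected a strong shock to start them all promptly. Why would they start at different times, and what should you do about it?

Entry into S phase is indeed staggered after 37 °C, and about two to three hours pass before every nucleus labels. The cause is unsettled. Cells may recover unevenly from a heat-induced block of transcription, or some other heat stress may hold them back. The remedy works regardless of the explanation.

1. Pick larvae that are close to pupation, because few of their nuclei are still in a natural S phase.
2. Heat them for 30 minutes at 35 °C. This step matters most, since the gentler pulse narrows entry to what appears to be about 20 minutes.
3. Return them to room temperature, because the following times assume recovery there.
4. Dissect 70 minutes after the pulse for the first entrants, or at 90 minutes to have every nucleus replicating.
5. Give the glands 7–10 minutes in 4 µM EdU and fix at once, so that the label records a brief interval.
6. Score patterns and include unshocked larvae of the same stage, because full labeling alone doesn't show synchrony.

Use 35 °C for all your early replication imaging in this stock.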